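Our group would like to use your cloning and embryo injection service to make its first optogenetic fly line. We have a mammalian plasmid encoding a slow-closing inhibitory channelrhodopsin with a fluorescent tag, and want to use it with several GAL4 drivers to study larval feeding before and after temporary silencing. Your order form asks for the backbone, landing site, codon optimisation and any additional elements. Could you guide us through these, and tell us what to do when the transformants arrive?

For a first line, I'd choose the attP2 landing site, Drosophila codon optimisation and your existing fluorescent tag, with a 5XUAS backbone such as pUAST-attB if your opsin carries membrane trafficking and ER export signals. Only the opsin and tag coding region is transferred, so please send the full plasmid sequence and a list of your drivers.

Those signals deliver opsin to the surface more efficiently, so less is needed, and strong expression can disturb behaviour before any light, spoiling your before-and-after comparison. A 20XUAS backbone such as pJFRC7 may suit weak drivers or a poorly trafficked opsin. The right level varies between neurons, so order both at the same site if you can. The attP2 site, on chromosome 3, combines good expression with low background. Choose attP40, on chromosome 2, if you need to build stocks with third-chromosome drivers, but keep it heterozygous in experiments because the site can have its own phenotypes. Codon optimisation isn't essential, but is worthwhile if the insert is being synthesised anyway.

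Under additional elements, request a fly Kozak sequence and keep any existing membrane trafficking and ER export signals. Skip expression boosters and soma targeting initially. The backbone already supplies an intron, a polyadenylation signal and the mini-white marker.

When the transformants arrive, cross individual flies with coloured eyes to a white-eyed balancer stock (TM3/TM6B for attP2, or CyO for attP40). TM6B is handy because Tubby is visible in larvae. Establish two or three independent lines, verify them by PCR and sequencing, and keep backup vials. Allow four to six weeks, then check fluorescence with each driver.

For experiments, rear larvae in darkness on 0.2 to 0.5 mM all-trans retinal and handle them under dim red light, since room light can activate slow-closing opsins. Include both parental controls and no-retinal siblings, all given the same light. With each driver, first check that unilluminated larvae feed like these controls, since an impaired line can still respond to light. If they don't, exclude light leaks, then lower expression. Pilot with a motor neuron driver such as OK371-GAL4, where silencing should slow or stop crawling, to find the minimum pulse, the recovery time and whether your variant has a reset wavelength. Then count mouth-hook contractions under infrared before, during and after silencing, or measure dyed yeast intake in separate groups.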